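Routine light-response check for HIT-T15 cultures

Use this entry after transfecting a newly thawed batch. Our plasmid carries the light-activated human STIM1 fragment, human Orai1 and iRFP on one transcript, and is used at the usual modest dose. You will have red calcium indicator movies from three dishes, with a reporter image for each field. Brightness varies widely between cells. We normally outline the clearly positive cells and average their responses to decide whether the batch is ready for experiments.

These traces arise when blue light uncages the STIM1 fragment, which opens Orai channels and lets calcium reach the indicator. Reporter brightness varies mainly because cells take up different amounts of plasmid.

Favoring easily visible cells can mislead when the actuator has only endogenous Orai to work with. Under that condition, bright β-cells can respond less than dim ones, however well the tool performs in HEK293T. Our plasmid already supplies the matching channel, which makes responses largely independent of expression. Clearly positive cells are therefore a fair sample, and the usual average is appropriate.

1. Confirm that the dishes were shielded from blue and ultraviolet light before recording. Either can activate the switch and spoil the baseline.
2. Outline healthy, clearly positive cells on the reporter image before viewing their traces. This prevents you from choosing cells for their responses.
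3. Subtract the signal of a cell-free region from each frame, because background inflates the denominator in the calculation.
4. Average the frames preceding stimulation to obtain each cell's F0. Individual baselines allow for differences in indicator loading.
5. Calculate (F − F0)/F0 at 100 seconds after light onset. The human actuator needs time to build its response, and a fixed time keeps batches comparable.
6. Process several reporter-negative cells in the same way. They reveal any change caused by illumination alone.
7. Average all the outlined positive cells within each dish, including any with flat traces. Report the mean and spread of the three dish values, since cells sharing a dish are not independent replicates.
8. Release the batch if the rise clearly exceeds that of the negative cells and agrees with earlier batches. No expression titration or additional construct is needed for this check.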